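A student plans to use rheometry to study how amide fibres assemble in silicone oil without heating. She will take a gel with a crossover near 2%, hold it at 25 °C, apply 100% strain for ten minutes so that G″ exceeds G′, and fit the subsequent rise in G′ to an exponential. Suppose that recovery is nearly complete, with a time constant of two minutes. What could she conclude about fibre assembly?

Model answer: The experiment assumes that a treatment has reset the system, on the strength of a signal that reports only its bulk behaviour. If structure remains at the supposed starting point, the return to the original state can be quick and complete without much being built anew.

Here the signal is G″ exceeding G′, which means that viscous response dominates during the oscillation. Many fibres probably survive, and the rise in G′ may mostly reflect their reconnection. Calling two minutes the assembly time would risk greatly overstating how readily fibres form at 25 °C. She could conclude only that stiffness returns at that rate after this particular deformation.

Flow, even at fifty times the crossover, does not establish destruction of the network. A gel that heals almost fully from 100% can remain very weak after several hundred percent, although this is known for few materials. She should compare fresh samples at 100% and about 700%, holding the probe strain and ten-minute break constant, and allowing at least 50 minutes for recovery. Any poor recovery should be confirmed with roughened plates or another gap. A large shortfall at 700% would argue against ready rebuilding, without proving a mechanism, and each time constant should be reported with its strain and fraction recovered.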